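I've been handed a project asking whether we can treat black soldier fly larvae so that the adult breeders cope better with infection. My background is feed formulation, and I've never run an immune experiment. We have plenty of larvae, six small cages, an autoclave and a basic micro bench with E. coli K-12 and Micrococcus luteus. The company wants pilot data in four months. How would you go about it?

I'd feed larvae killed bacteria, then test whether the adults clear an injected dose faster. Feeding suits your background and could scale, though protection may not survive metamorphosis.

Compare control feed with feed containing both species. Grow them separately, wash in saline, count by plating, then autoclave. Try about 10⁸ cells per gram of wet feed, from a week old until the prepupal stage, matching moisture, ration and density. Three independent tubs of about 300 larvae per treatment, each supplying one cage, fill your six cages. Tubs are your replicates, so stick to two treatments and run two or three staggered cohorts.

Spend the first month learning the assay on spare adults. Chill them, then inject 1 to 2 µl into the thorax with a fine microsyringe, practising with food dye to see it enter. Try 10⁴, 10⁵ and 10⁶ live E. coli per fly. Immediately and at 24 hours, surface-rinse flies in ethanol, grind individually in saline and plate tenfold dilutions. Choose a dose that leaves countable bacteria in nearly every fly. Get an antibiotic-marked K-12 and matching plates first, because resident flora will otherwise swamp your counts.

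Start the first larvae during that month, since egg to adult takes roughly five to six weeks. In months two and three, challenge 10 to 12 flies per cage at two to three days old, balancing sexes and including a few saline-injected controls. Compare mean log counts per tub, allowing for cohort. Use the remaining flies to record lifespan, egg mass and hatch, as an immune gain could cost eggs. Keep month four for a repeat and analysis.

If feeding does nothing, inject late larvae with killed bacteria against saline controls to check for poor delivery. Inject another group with a sublethal dose of live K-12, since killed cells may be cleared too soon to affect adults, though that's uncertain in soldier flies. Use your unmarked strain so that any carried into adults stay out of the challenge counts. Tell the company now that these harmless strains measure clearance, and that showing disease protection will take a later trial with a real fly pathogen in a suitably equipped lab.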